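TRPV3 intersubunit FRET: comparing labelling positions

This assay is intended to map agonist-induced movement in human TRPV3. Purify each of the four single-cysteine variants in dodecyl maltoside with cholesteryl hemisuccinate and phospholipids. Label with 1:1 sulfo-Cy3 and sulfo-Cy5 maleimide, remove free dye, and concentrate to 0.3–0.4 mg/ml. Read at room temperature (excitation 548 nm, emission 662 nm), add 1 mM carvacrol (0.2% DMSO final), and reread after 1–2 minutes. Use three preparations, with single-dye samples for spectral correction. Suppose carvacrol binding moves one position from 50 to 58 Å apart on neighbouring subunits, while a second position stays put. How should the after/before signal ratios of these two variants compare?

Let's put the distances on the board with a Förster radius of roughly 54 Å. A neighbouring donor and acceptor transfer with about 61% efficiency at 50 Å and 39% at 58 Å, giving an after/before ratio near 0.64. Random labelling of a tetramer also gives us diagonal pairs and donors with several acceptors. If we assume a symmetric expansion and include those, we get roughly 0.65–0.7.

Now we ask what else differs between the variants. They may label unequally, differ in concentration or give the dyes different brightness. But each is divided by its own starting signal, so constant multiplying factors cancel. Donor bleed-through and direct Cy5 excitation are additive and would not cancel, pulling the ratio towards one. Our single-dye samples let us subtract them.

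What differs between before and after, besides the conformation? We have added carvacrol and DMSO at the same temperature. Dilution is about 0.2%, and carvacrol does not absorb at these visible wavelengths. It does enter detergent micelles, so it could alter a dye's surroundings in a site-specific way that would not cancel. However, these sulfonated dyes favour water, and we would need a selective brightness change of roughly 30% or more to erase the contrast. A few percent is more plausible, and reading the existing single-dye samples after carvacrol would reveal it.

We should therefore expect a corrected after/before ratio of roughly 0.7 for the moving position and about 1.0 for the stationary one. The exact drop depends on the Förster radius, labelling occupancy and fraction of channels responding, but the moving variant should have the clearly lower ratio.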